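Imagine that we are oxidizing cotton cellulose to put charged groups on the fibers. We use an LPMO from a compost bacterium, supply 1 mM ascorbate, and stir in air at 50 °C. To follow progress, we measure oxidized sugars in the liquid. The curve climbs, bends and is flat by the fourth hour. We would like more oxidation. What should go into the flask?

Most of you would replace both enzyme and ascorbate. But the catalyst can die before its fuel is gone, and then new enzyme is all you need. Extra ascorbate can even cost you product, probably by making peroxide that injures the protein you just added.

We can't assume that every LPMO on cotton behaves this way. So take four aliquots, leave one alone, and give the others the original dose of enzyme, ascorbate or both. Measure again tomorrow, correcting for dilution. If enzyme alone revives production, omit ascorbate unless including it does better.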